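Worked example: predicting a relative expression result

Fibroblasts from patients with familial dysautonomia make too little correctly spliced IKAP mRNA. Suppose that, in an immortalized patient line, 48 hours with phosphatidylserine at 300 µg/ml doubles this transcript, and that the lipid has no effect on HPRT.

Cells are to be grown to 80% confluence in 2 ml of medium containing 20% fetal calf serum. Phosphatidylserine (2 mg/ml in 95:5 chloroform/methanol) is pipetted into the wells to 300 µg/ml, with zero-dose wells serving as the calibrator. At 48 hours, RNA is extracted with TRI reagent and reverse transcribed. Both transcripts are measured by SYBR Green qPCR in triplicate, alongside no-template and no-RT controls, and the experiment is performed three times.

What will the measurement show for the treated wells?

The treated wells will give no usable expression ratio, because the cells will be dead.

Reaching 300 µg/ml from a 2 mg/ml stock takes about 350 µl per 2 ml of medium, making each well 15% chloroform/methanol. Chloroform dissolves in water to less than 1%, so most will sink onto the monolayer, dissolving membranes and attacking any polystyrene well before it can evaporate. Serum cannot protect against that much solvent.

Little intact RNA will remain at 48 hours, so both IKAP and HPRT will amplify late or not at all. To see the doubling, dry the lipid under nitrogen, disperse it in medium, and prepare a matching lipid-free calibrator.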